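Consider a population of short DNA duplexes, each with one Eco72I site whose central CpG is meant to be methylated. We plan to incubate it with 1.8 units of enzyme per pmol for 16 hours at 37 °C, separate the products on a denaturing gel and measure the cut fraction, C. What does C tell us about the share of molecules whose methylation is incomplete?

Each methylation state contributes separately. The unmethylated fraction, N, is cut completely. Fully methylated molecules contribute almost nothing. The hemimethylated fraction, H, is partly cut whichever strand carries the methyl group, and contributes hH. Thus C ≈ N + hH, which understates N + H.

Setting H, then N, to zero shows that N + H lies between C and C/h.

Although h is roughly half, measure it by digesting unmethylated, top-methylated, bottom-methylated and fully methylated standards alongside. Accept the sample only when the unmethylated standard cuts completely and C/h meets your tolerance.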